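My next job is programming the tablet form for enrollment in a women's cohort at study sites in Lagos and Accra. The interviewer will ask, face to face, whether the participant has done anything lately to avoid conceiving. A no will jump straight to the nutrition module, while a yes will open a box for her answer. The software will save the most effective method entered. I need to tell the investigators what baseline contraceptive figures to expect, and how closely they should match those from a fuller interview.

The jump after a no is what catches my eye. It makes a woman's first response final, and even those who say yes never hear the other methods. This is still an open question, whatever device records it. At selected sites in Nigeria, Ghana, DRC and Kenya, describing and asking about each method afterward usually raises reported modern use by a few percentage points, sometimes by over ten, and can roughly double implant and injectable reports. I should expect this form to give lower figures than a fuller interview. The gain differs between labs and is sometimes absent, so I'll check it with a pilot in each city.

First, I'll set the opening screen to ask, "Between now and the last one month, did you or your partner do anything or try in any way to delay or avoid getting pregnant?" The volunteered methods will be saved and locked.

Second, I'll remove the jump. Everyone will get a detailed description and a question for each remaining method, with answers saved in separate fields. Appointments will need to be longer.

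Third, I'll store every method and derive modern-only, traditional-only, concurrent use and nonuse. Withdrawal and periodic abstinence go under traditional, with lactational amenorrhea and standard days under modern. I'll export both most-effective-method and any-use totals, because saving only the top method hides traditional use among modern users and can change which type gains more.

Fourth, I'll add a consent screen for clinic record checks, since the extra answers could be missed use or false reports. For implants and injectables, I'll compare the fraction confirmed among prompt-only reports with the fraction among volunteered ones. Similar fractions point to real use of those two methods. A much lower fraction suggests overreporting, bearing in mind that covert use may be harder to trace.

If the gain survives, the method screens stay in, and the investigators get spontaneous and prompted baselines side by side.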